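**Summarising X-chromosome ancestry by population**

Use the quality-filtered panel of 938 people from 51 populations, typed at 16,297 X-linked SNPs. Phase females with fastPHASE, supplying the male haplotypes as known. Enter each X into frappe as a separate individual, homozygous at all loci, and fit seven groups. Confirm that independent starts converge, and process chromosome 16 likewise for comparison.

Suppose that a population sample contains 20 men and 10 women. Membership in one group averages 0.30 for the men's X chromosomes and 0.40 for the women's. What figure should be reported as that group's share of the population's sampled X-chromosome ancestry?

I first need to count what is being averaged. Twenty men supply 20 X chromosomes, and ten women supply another 20. Each chromosome enters frappe separately, so the two sexes carry equal weight despite the unequal headcount. Weighting by people would give 0.333, but would count each woman's chromosome only half as much as a man's.

I wonder whether making every chromosome homozygous distorts the groups. The model treats allele copies as independent draws from ancestral frequencies, so entering each allele twice simply doubles the log-likelihood. Because every chromosome is doubled alike, the best-fitting frequencies and memberships stay where they would be for haploid data. Likelihood-based precision would be overstated, but I am only reporting a mean. A single chromosome also gives a noisier estimate than a diploid genotype, though 16,297 SNPs, even allowing for linkage, should resolve broad groups, and I am averaging 40 chromosomes.

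I also consider phasing errors, which affect only the women. A switch exchanges segments between a woman's two chromosomes without changing the alleles she carries. It can raise one chromosome's membership and lower the other's, but should leave their average nearly intact. The women's mean would have to shift by 0.02 to move the pooled figure by 0.01, and I would expect less than that from phasing.

I would therefore report (20 × 0.30 + 20 × 0.40) / 40 = 0.35, or 35% of the population's sampled X-chromosome ancestry.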